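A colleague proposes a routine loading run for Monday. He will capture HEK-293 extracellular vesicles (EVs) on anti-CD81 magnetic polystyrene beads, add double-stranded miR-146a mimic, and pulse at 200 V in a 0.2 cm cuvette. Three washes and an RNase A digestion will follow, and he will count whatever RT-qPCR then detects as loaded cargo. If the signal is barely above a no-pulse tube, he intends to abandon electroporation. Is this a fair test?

As designed, the run could make him abandon a method that works. These beads adsorb mimic without a pulse, and even without vesicles. Some of it remains after washing and RNase, and RT-qPCR cannot distinguish it from encapsulated RNA. Both tubes therefore carry a background that narrows the ratio between them. His repeated washes will do little about it, and neither would more enzyme.

The revision that matters most is to block the beads before they see the mimic. I recommend the following procedure.

1. Suspend the EV-beads in electroporation buffer with 25 µg/mL poly(A) carrier RNA, and allow 5 minutes at room temperature. These are starting values.
2. Bring the mimic to 10 ng/µL and divide the suspension. Pulse one part and take an unpulsed part through every remaining step.
3. Transfer each into 5 mM EDTA and leave on ice for 45 minutes.
4. Pull the beads down magnetically and wash once in TE containing 200 µg/mL RNase A. Replace this with fresh RNase solution and rotate for 20 minutes at room temperature.
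5. For the clearest separation, store the tubes in the RNase solution at −20 °C for three days. Blocking leaves some background, and freezing reduces the unpulsed signal more than the pulsed. He should expect it to cost about half the endogenous U6.
6. Measure miR-146a relative to U6, then relative to the unpulsed tube.

Together, these steps bring measured loading to roughly that of conventionally electroporated free EVs.

A 600 V tube, giving 3 kV/cm, is worth adding beside his 200 V tube. On limited evidence, the stronger field yields more signal in blocked, digested, frozen samples, although RNase-resistant aggregates could account for the increase.

He should run Monday's experiment with poly(A) in all three tubes, thaw them on Thursday, and judge electroporation by the ratios to the blocked no-pulse tube.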